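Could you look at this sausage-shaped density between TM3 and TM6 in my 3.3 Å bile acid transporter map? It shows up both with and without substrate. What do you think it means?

My best guess is a bound lipid or detergent tail, though I'm going on your description and can't see the map. Elongated densities between helices are common at 3.3 Å, and its presence in both datasets argues against it being the substrate you added.

Shape and position are the quickest clues. A thin tube facing the membrane suggests an acyl chain or detergent, while a flatter slab suggests cholesterol, or CHS, GDN or digitonin if you used them. If it reaches the substrate pocket, take it more seriously, because sterols resemble bile acids and could compete with yours. With CHS, check whether its succinate sits where the bile acid's acidic group should bind. A co-purified bile acid is less likely unless your expression system or medium could supply one.

Compare both maps at matched resolution and sharpening, check that the density appears in both half maps, and make sure it doesn't connect to unmodelled protein. Then try fitting the molecules in your prep, looking for sensible contacts at the polar end.

If it is peripheral, nothing is wrong. Leave it unmodelled or describe it as a putative lipid, since this resolution rarely settles identity. If it overlaps the pocket, or your substrate is missing, compare substrate binding with and without sterol additives, omitting them from solubilisation onwards since they may not wash out. Then consider LMNG alone or nanodiscs for the next grids.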